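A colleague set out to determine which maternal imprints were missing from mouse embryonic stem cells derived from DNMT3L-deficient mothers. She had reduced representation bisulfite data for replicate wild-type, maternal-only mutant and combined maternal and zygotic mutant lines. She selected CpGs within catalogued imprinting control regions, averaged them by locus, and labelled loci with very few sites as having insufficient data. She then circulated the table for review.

The table is premature, because the CpGs surrounding the intervals were discarded unseen. A catalogue may represent one differentially methylated region as two pieces, or stop short of its end. A locus labelled as lacking data could have a dense patch of reads in between, holding nearly its entire signal.

She should return to the complete dataset and test it genome-wide, requiring at least 20 reads per sample, a change of 25 percentage points or more, and q ≤ 0.01.

The essential addition is a plot of every locus that shows all covered CpGs, including those between intervals and 1–2 kb beyond them. She should count tested and hypomethylated sites separately for intervals, gaps and flanks. The signature to seek is roughly 50% methylation in wild type with severe loss in the maternal-only lines. The combined mutants are a poorer guide, since zygotic DNMT3L loss moderately lowers methylation at many nonimprinted sites.

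Where that signature fills a gap, the pieces should be merged. Where it runs past an edge across replicates, the edge should move to the last covered CpG showing it. Padding all loci equally could dilute their scores, and most will probably need no adjustment.

With the boundaries then held constant, she should calculate 100 × methylated reads / total reads for each CpG and average all sites adequately covered in every line, including nonsignificant ones. The new table should give each revision, with scores and counts under both definitions. Wild type ought to remain near 50%, with recovered sites behaving like those at well-annotated loci. The insufficient-data label belongs only where gaps and flanks also offer nothing, and few significant sites never establish that an imprint survived.

Experience with such revisions is limited to a couple of loci, and defining them in the scored samples can magnify the effect. Any that alter her conclusions need confirmation in independent lines or allele-specific data, and should be presented as working boundaries.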